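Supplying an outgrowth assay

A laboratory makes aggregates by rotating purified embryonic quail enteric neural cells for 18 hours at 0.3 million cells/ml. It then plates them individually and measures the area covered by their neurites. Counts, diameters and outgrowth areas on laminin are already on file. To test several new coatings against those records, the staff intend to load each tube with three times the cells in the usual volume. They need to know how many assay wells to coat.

Tripling the number of wells assumes that the new aggregates will resemble the old ones. At 0.9 million cells/ml, however, they will probably be smaller and more than three times as numerous. Each would bring fewer cells to the assay, so a good coating could appear to support poor outgrowth.

The best course is to prepare three times as many tubes at the original concentration and volume. Coat three times the usual number of wells, including some with laminin as a concurrent control.

If the suspension must be concentrated, first measure diameters and the fraction of cells incorporated at both concentrations. These cells barely divide, so with equal packing:

New yield = old yield × 3 × (new fraction incorporated/old fraction incorporated) × (old mean cubed diameter/new mean cubed diameter).

If diameters fell by a fifth and incorporation held steady, there would be enough aggregates for about six times the wells, each aggregate holding half the cells. The old outgrowth records would then be unsuitable controls. Evidence for the shrinkage is limited, so let the pilot determine how much to coat.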